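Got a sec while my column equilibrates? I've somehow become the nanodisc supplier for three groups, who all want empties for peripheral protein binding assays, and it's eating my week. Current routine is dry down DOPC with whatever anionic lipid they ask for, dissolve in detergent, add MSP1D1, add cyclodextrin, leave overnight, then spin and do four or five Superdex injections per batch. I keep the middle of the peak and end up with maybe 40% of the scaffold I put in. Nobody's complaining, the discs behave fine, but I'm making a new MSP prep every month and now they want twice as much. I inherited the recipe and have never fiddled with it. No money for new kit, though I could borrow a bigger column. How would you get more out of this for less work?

Borrow the bigger column and make fewer, larger batches. A 16/600 Superdex 200 takes up to 5 ml, so one run should replace all your injections. Snap-freeze aliquots with 10% sucrose, checking one by SEC and a binding assay before stockpiling.

For yield, I'd first try replacing the overnight step: prewarm to 30 °C, mix in cyclodextrin, leave 15 minutes, then chill. Cooler assembly gives fewer good discs even with fluid DOPC, probably because lipid exchange lags behind detergent removal. Your detergent and lipids may behave differently, so compare A280 peaks against your routine.

Also pool wider, since trimming a clean peak discards good discs. Run the flanks on a native gel and keep whatever matches the middle.

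Then try small assemblies at 33, 50, 60, 70 and 80 lipids per MSP. A void peak or early shoulder suggests excess lipid, and a late peak suggests too little. If you get a pellet even when warm, try adding the cyclodextrin in stages. Around 60 to 70% recovery is a reasonable target.

Finally, offer two or three standard compositions, and have the groups take turns making MSP.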